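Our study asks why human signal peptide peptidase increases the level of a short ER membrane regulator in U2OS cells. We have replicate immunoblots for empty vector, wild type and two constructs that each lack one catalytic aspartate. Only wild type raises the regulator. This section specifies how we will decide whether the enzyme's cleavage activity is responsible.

Our primary comparison will use a PAL-motif mutant with intact aspartates, verified as inactive on a known substrate and normally expressed and localized. The existing mutants cannot decide the matter, since losing either aspartate might also end protective binding, a possibility with limited precedent.

We will report (mutant − vector)/(wild type − vector) for regulator abundance, with uncertainty, alongside recovery-corrected co-immunoprecipitation. A value near one will exclude a requirement for cleavage. Values near zero for all inactive constructs will support proteolysis only where binding persists. Otherwise, we will report the mechanism as undetermined.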